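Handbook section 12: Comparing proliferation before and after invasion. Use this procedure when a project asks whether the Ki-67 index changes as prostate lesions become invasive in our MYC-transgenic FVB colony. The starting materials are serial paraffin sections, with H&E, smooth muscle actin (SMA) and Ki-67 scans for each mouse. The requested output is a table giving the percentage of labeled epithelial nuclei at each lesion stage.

1. Add a keratin 5 or p63 stain next to the Ki-67 section before outlining anything. This step matters most. Cribriform lesions commonly lose their muscle while still in situ, so outlines based on SMA would mix pre-invasive cells into the cancer index and could hide a real difference. Luminal keratins label both stages and cannot separate them.

2. Verify basal staining in benign glands, because a failed stain mimics carcinoma.

3. Follow SMA-poor borders at high power, looking for flattened basal cells. If you find none, check another level, since sparse survivors are easily missed.

4. Outline the confined compartments. Prostatic intraepithelial neoplasia (PIN) shows atypical columnar cells with polarity, open lumens and a nearly complete basal layer. Cribriform PIN shows piled, unpolarized cells spanning the lumen, with some basal cells and no stromal extension. It belongs here even without a sheath.

5. Outline two further compartments and never pool them, because they differ in certainty. Apparent microinvasion consists of small nests passing into stroma where SMA is absent; annotate any remaining basal cells. Unequivocal carcinoma requires infiltration of stroma or fat together with complete basal cell loss.

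6. Do not choose regions by nuclear severity. Atypia declines from PIN through cribriform lesions to their microinvasive buds, returning in larger tumors, so you would omit early invasion. Likewise, do not insist on Nkx3.1 loss or brighter MYC, which are unreliable at this transition. Adjacent lymphocytes are only suggestive.

7. Check ages to catch mislabeling. Our slower line should show ventral PIN by four weeks, occasional cribriform growth from eight and microinvasion around a year. Widespread carcinoma much sooner calls for rechecking basal stains. The higher-expressing line runs faster.

8. Outline a practice batch with and without basal stains, then fix the rules. The criteria are descriptive, without validated size limits or error rates, and need revalidation in other strains or with other drivers.

9. Calculate 100 × Ki-67-positive epithelial nuclei ÷ all epithelial nuclei for each compartment in each mouse. Compare stages within animals, because lesions from one mouse are not independent.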